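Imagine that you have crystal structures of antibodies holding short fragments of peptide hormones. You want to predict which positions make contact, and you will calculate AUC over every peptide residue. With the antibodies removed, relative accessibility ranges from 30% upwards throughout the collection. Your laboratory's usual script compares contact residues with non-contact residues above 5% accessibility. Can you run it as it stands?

You would be wrong to blame that cutoff for a disappointing score. It does harm with folded antigens judged over all residues, because dropping the core from the background strips summed log-odds of their surface-versus-core signal, and an exposure term only partly compensates. But look at our accessibilities. The lowest is 30%, so the filter discards nothing, and the table is identical either way. Run the script. Take the log of each amino acid's contact frequency over its non-contact frequency, with pseudocounts, and test on unrelated peptides as usual.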